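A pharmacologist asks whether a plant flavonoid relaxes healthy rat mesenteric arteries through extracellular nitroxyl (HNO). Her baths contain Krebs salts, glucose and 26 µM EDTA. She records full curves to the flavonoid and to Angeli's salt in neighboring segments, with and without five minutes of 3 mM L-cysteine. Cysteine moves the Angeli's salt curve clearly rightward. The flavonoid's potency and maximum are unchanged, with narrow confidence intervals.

An artery responds to the mediator that reaches it. Cysteine removes HNO from the bath, so a dilator relying on that HNO should need higher concentrations or achieve less relaxation. Overlapping curves therefore argue against HNO, provided scavenging is detectable.

That condition can fail in chelator-free Krebs, where cysteine may leave even a known donor uninhibited in healthy rat mesenteric arteries. The suspected, unproven cause is copper converting HNO to nitric oxide. Here, however, the buffer contains EDTA, and the Angeli's salt shift confirms that scavenging works in these vessels. The ordinary reading holds, and she has no reason to repeat the experiment.

For each agent, she subtracts pEC50 with cysteine from control pEC50. Since pEC50 is the negative logarithm of EC50, this difference gives the fold shift as 10^ΔpEC50. She reports ΔpEC50 and the change in maximum with confidence intervals, because either measure could reveal inhibition.

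Neither changed for the flavonoid. She can state her buffer composition and conclude that the data argue against extracellular HNO as its mediator in these arteries.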